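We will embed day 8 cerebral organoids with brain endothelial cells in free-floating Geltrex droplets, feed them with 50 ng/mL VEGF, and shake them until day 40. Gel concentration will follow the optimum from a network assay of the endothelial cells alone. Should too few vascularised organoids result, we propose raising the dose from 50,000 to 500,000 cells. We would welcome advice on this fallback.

Many reviewers would ask about growth factor support, but your VEGF is already at the working dose. My concern is that the material is selected under gentler, simpler conditions than it will meet in use. Whatever matters only in the fuller setting then seems not to matter at all. Seedlings mildly short of the hormone auxin show the same pattern, for unknown reasons: their roots look nearly normal on flat plates in unchanging light, but go astray on upright plates moved from darkness into light.

Your assay leaves out both the shaker and the organoid. It will point to roughly 40% gel, and you could then blame the cells for a low yield caused by disintegrating droplets. Adding 500,000 would merely deposit them in layers.

Please make denser gel your next step, or better still your first. The droplet only carries the cells until it degrades and they meet the tissue, so failure to connect in gel alone does not rule a concentration out. Use 80%, made from 20 µL of Geltrex and 5 µL containing your original 50,000 cells. A compromise at 60% already breaks easily. Check droplet survival and CD31-positive networks on shaken organoids, and dilute only if the networks are inadequate and the softer droplets hold together.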